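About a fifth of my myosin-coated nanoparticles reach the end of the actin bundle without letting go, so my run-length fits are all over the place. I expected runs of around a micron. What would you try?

I'd keep those runs and treat them as censored, meaning that you know only that the particle would have gone at least that far. Dropping them or counting the bundle end as a detachment biases the result short, by an amount that changes with bundle length.

For exponential runs, the estimate is simply the total distance traveled by all particles divided by the number of real detachments. Subtract your minimum detectable length from each run first, leaving out shorter ones, and bootstrap by movie for error bars. You can apply this to your existing data today, and it avoids unstable histogram fits.

Next, make a Kaplan-Meier plot with a logarithmic survival axis, and check how far from the end each particle landed. With 1 µm runs and random landing, a fifth reaching the end is about what you'd expect on 5 µm bundles. If the plot is straight and the end-reachers mostly started nearby, the particles are fine. Bundles of 15 µm or more will make the correction small.

If there is a long tail, with particles crossing many microns, the likeliest cause is that some carry several active myosins. Titrate the myosin per particle down threefold and tenfold. For single-motor behavior, you want to reach the range where further dilution reduces the number of runs without changing their length. If the long runners are also unusually bright, suspect clumps, and give the particles a brief low-speed spin or sonicate them before coating. Should you want motor teams, fix the coating ratio and report the survival curve and median, since one exponential may not describe them.

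Bundles themselves can also extend runs by offering neighboring filaments to grab, so your expected micron may be too low if it came from single filaments. A lane of single filaments with the same particles will test that. If single-motor runs are still somewhat long, a large, slowly diffusing particle might be giving the myosin time to rebind unseen, so compare with labeled myosin alone.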